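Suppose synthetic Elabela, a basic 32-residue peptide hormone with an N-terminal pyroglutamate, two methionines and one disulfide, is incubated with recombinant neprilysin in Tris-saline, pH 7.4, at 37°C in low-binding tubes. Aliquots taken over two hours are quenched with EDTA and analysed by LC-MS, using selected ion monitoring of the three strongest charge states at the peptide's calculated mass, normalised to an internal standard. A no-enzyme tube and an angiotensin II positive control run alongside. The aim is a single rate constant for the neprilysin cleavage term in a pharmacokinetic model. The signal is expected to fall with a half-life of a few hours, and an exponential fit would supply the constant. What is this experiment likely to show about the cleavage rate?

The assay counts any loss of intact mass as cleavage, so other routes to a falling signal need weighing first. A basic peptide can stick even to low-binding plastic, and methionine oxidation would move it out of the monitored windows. The deciding issue is whether a separate tube can stand in for those losses in the reaction itself. Methionine oxidation is sensitive to minor contaminants, and the two tubes differ by an entire recombinant preparation, so equal rates cannot be assumed. With only the calculated mass recorded, an oxidised chain and a severed one are indistinguishable absences.

Which fate dominates could not be predicted from the sequence or the protocol. Experimental evidence on Elabela, though limited, indicates that it largely resists neprilysin, yet can lose tens of percent to oxidation during an incubation of this length. A contribution from the enzyme preparation is suspected but unproven.

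The experiment may therefore deliver a convincing exponential with just the expected half-life, and put a clearance route into the model that scarcely exists.

I would extend the ion list to full-length peptide carrying one or two extra oxygens, and pool those areas with the unmodified form in each aliquot before normalising. Growth of these peaks as the parent shrinks would expose the artefact directly. Complete spectra from the start and finish would also reveal any cleavage products. Only a pooled decline accompanied by such products warrants a rate constant; otherwise, provided angiotensin II is digested, I would report a ceiling on the rate.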